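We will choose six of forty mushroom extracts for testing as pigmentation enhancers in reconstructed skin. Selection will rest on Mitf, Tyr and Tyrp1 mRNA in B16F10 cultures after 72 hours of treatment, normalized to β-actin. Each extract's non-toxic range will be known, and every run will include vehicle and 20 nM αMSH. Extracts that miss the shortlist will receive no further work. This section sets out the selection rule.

No extract will be dropped on an extract-only result. In B16F10 monoculture, a melanogenic extract can leave these transcripts flat despite a working positive control, and mushroom extracts might do likewise.

Each will therefore also be tested near its non-toxic limit with 0.2 nM αMSH. An αMSH-only control at that dose must stay at baseline, or we will lower the dose. We will calculate 2^(−ΔΔCt) for each combination against that control. Extracts that respond only in combination will be labeled "active with priming" and will compete for the six places alongside those active alone.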